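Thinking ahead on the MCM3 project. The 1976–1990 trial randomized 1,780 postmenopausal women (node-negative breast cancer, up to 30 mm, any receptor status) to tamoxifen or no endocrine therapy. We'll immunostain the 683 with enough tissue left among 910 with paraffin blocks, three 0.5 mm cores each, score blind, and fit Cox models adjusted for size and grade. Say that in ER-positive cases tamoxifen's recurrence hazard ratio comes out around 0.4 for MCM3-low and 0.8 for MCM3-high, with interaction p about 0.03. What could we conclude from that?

Let's start with who reaches the slide: 683 of 1,780 women, or about 38%. We might worry that they have larger tumours or that the arms become unbalanced. But the tissue was removed before tamoxifen was given, so its availability should be largely independent of allocation. To manufacture this interaction, retention would have to depend on outcome differently across both treatment and MCM3 groups, which is unlikely. We can compare the arms and the excluded women on baseline features, but the probable cost is precision and less certain application to the smallest tumours.

Next, could three small cores misclassify MCM3? Some misclassification is likely, but with blind scoring it should be similar in both arms. That would tend to blur a twofold difference in hazard ratios rather than create one.

Then we ask what MCM3 represents. It is a replication licensing protein, so high staining may partly identify proliferative, luminal B-like disease. Worse prognosis alone would raise recurrence in both arms without producing this pattern. Still, adjusting for size and grade does not show that MCM3 predicts benefit beyond Ki-67 or progesterone receptor.

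So we could conclude that there is randomized evidence that MCM3 predicts the size of tamoxifen benefit in postmenopausal, node-negative, ER-positive disease, with roughly 60% lower recurrence hazard when it is low and 20% when it is high. The interaction test directly supports that difference, assuming a prespecified cutoff. The interval around 0.8 will probably include both no effect and worthwhile benefit, so we would seek independent confirmation before changing anyone's treatment.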